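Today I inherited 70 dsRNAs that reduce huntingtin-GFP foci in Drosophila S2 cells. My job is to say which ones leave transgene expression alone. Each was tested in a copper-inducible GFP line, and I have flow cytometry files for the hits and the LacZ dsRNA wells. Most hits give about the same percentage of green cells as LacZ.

Matching LacZ only reassures me if LacZ is neutral. One off-target match might lower its signal, letting equally suppressive hits through. I can't assume that happened, so I'll test it.

I'll run untreated cells, LacZ and an unrelated control dsRNA with equal copper on separate days, reading per-cell intensity too, because dimmer cells can still count as green. Agreement well inside my tolerance clears LacZ. If only LacZ drops, I'll provisionally rescale using (hit/LacZ) × (LacZ/untreated), then recheck the remaining hits' GFP and foci against the clean control.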